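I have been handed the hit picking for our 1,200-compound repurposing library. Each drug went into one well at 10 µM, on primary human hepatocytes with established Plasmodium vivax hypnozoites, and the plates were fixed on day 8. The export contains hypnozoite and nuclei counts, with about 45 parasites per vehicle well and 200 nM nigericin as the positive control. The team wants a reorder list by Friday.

My first column will be 100 × (vehicle − test)/(vehicle − nigericin). Can I simply sort on it? It tells me how many parasites disappeared, and disappearance apparently takes work by the hepatocyte. If a drug poisons the cell too, damaged hypnozoites may just sit there being counted. Something active at 1 µM and toxic at 5 µM could score near zero on these plates.

So I need two lists. One holds nontoxic wells above about 75% inhibition. The other holds all wells missing roughly 20% or more of their nuclei. I must not put an inhibition cutoff on that second list, or I will lose exactly the drugs I am trying to recover.

If space is short, the second list gets 1 and 0.1 µM first. Candidates then get twelve threefold steps from 50 µM in duplicate, with fresh nuclei counts. I will believe only inhibition that repeats without cell loss.

I expect mostly plain poisons, and the yield is unknown. My curves will show whether counts really rebound where damage starts.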